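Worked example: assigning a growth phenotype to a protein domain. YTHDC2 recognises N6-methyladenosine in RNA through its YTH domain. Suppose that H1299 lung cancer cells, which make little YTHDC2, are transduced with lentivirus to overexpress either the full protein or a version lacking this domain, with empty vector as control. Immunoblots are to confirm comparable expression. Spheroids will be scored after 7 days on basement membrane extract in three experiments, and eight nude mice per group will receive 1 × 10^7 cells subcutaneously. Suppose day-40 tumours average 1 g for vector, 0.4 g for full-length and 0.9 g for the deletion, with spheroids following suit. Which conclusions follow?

The chain runs from construct to protein, to growing cells, to tumour mass. At the first step, the long YTHDC2 coding sequence could package poorly or give uneven expression. However, the two constructs are similar in size, and comparable immunoblots would exclude simple underproduction or degradation of the deletion protein. The deletion also serves as a good control for the burden of making a large extra protein.

Once made, that protein could misfold or end up in the wrong compartment while still appearing on a blot. To explain the result, most of it would have to be disabled for reasons unrelated to the missing domain's own function. The YTH domain is a compact module near the C terminus, separate from the helicase core, so wholesale disruption is possible but not the likeliest reading. Its removal does eliminate all its contacts, however, including any that do not involve methylated RNA.

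After injection, cells that silence the construct could take over. Selection would act most strongly against the growth-suppressing full-length protein, shrinking the observed difference. Producing a false difference would require preferential loss of the deletion protein, and the matching seven-day spheroids argue against such late escape. They also make it unlikely that the weights mainly reflect differences in fluid or host stroma.

Taking the group differences as reliable, YTHDC2 overexpression suppresses H1299 spheroid and xenograft growth, and the YTH domain is required for most of that effect. Full-length protein lowers tumour mass by 0.6 g and the deletion by only 0.1 g, so roughly five-sixths of the suppression is lost. The remainder cannot be called residual activity from these means alone. The result is consistent with a role for N6-methyladenosine recognition, although establishing that mechanism would take a binding-pocket point mutant and RNA-binding measurements.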